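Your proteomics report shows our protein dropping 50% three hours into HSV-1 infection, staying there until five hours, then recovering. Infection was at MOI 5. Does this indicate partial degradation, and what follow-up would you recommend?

Possibly, but a 50% average could mean either half the protein lost from every cell or nearly all of it lost from half the cells. MOI 5 should infect about 99% of cells, but they won't be in step, so a brief, deep loss at different times could produce your plateau. Reduced synthesis through host shutoff, or poorer extraction, could also lower the signal.

I'd follow up in this order:

- Check that several unique peptides and the replicates agree, then blot whole-cell SDS lysates. No drop there suggests altered solubility or peptide modification. If quantification used TMT, ratio compression may understate the loss.
- Synchronise entry by binding at MOI 20 for an hour at 4°C, washing and warming. Sample hourly to eight hours with matched mocks, and co-stain for your protein and ICP4, since cells can still start viral expression hours apart. Uniform dimming supports partial loss, while a mixture of bright and empty infected cells indicates averaging. If you need tighter timing, warming to 39°C and holding there may narrow onset. Check that by ICP4 staining, with 39°C mocks in case heat itself affects your protein.
- Add 10 µM MG132 after entry, confirming that infection still progresses. Rescue suggests proteasomal turnover, and a shorter half-life than mock in a cycloheximide chase supports accelerated degradation.
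- Measure the mRNA, since an earlier fall would favour shutoff.

If degradation holds up, test an ICP0 RING mutant, as the timing fits that viral ligase. Without a good antibody, use an endogenous tag, which also lets you watch whether individual cells recover.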